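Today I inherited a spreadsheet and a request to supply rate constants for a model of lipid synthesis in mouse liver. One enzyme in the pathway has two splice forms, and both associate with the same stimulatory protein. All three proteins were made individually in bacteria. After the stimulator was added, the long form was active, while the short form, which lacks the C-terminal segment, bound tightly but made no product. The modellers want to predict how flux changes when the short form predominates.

Entering zero would largely dictate their prediction, and I cannot justify it yet. In liver, the short form is made with the stimulator around. Ours was made without it. If the stimulator doubles as a chaperone, our short form may have been spoiled before the assay while remaining able to bind. The long form might recover thanks to its tail, so its success does not reassure me.

Above all, I need the short form co-expressed with the stimulator. I will prepare both isoforms that way, capture them by N-terminal tags, and keep the unaggregated gel filtration peaks. After measuring both components on a calibrated gel, I will compare equal enzyme concentrations at saturating stimulator, beside fresh mixtures. Stimulator alone and a co-expressed inactive mutant will expose stray activity. Each short-form rate gets divided by the matching long-form rate.

If activity returns, I will measure turnover and Michaelis constants, since recovery could be incomplete. If a well-behaved complex stays silent, zero becomes defensible. Precedent for rescue is slim, and either answer will need checking in cells.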